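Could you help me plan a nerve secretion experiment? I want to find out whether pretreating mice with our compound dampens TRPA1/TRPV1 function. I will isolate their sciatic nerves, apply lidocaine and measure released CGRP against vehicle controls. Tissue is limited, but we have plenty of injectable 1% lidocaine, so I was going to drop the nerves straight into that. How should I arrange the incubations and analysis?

Change the stimulus first, and use 10 mM lidocaine for every nerve. Your injectable solution is about 37 mM. Already at 30 mM, normal nerves secrete less, and another mechanism, fed partly by intracellular calcium, releases CGRP without either channel. Even complete channel loss is concealed, so you could miss a working treatment. At 10 mM, knocking out just one channel leaves under a tenth of the response.

1. Gas synthetic interstitial fluid containing 1.5 mM calcium with carbogen.
2. Add lidocaine hydrochloride monohydrate powder to a portion at 2.89 mg/mL, and check that the pH is 7.4.
3. Rinse the nerves in plain fluid for half an hour at 32°C.
4. At the same temperature, collect two baselines, one lidocaine sample and one recovery sample, allowing five minutes each. Never restimulate a nerve, since it may desensitise.
5. Run the ELISA, deduct the second baseline from the lidocaine sample, and apply a Mann–Whitney test.

If you have spare nerves, try calcium-free fluid. Persistent release would suggest a route other than calcium influx.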